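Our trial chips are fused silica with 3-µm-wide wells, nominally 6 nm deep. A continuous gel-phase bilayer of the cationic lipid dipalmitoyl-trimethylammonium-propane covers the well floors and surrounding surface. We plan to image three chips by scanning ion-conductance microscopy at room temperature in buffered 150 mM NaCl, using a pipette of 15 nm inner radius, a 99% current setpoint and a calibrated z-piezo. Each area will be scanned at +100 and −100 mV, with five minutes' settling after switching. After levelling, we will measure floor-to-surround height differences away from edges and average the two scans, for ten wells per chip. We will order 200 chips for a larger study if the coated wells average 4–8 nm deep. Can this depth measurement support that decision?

The required quantity is the height difference between the coated floor and the coated surround, with a tolerance of 2 nm either side of nominal. An error matters if it differs between those two surfaces or distorts the height scale.

Surface charge is the first candidate. Near a cationic bilayer, the ion current depends on charge and bias as well as distance, so apparent height can shift by an amount relevant to a 6 nm step. Averaging opposite polarities need not remove this completely. However, floor and surround carry the same lipid in the same phase and buffer, so the pipette should stop at the same distance above each. The remaining offset then cancels on subtraction.

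The underlying silica could differ after well fabrication, but it lies beneath a continuous bilayer several nanometres thick. The Debye length in 150 mM NaCl is about 0.8 nm, so little influence is expected at the pipette. Bilayer thickness likewise cancels, and any real difference in coating belongs in the coated depth on which the order depends.

Geometry comes next. A 3 µm well is a hundred times wider than the pipette opening and extremely shallow, so its walls cannot appreciably restrict current away from the edges. The bilayer is stated to cover the floors, which excludes measuring a suspended membrane. At a 99% setpoint, the pipette should remain roughly a tip radius or more from the surface, making deformation of a supported gel-phase film unlikely.

Finally, the calibrated piezo fixes the height scale. Settling allows switching transients to decay, while levelling and local subtraction remove tilt and slow drift. Even if individual wells had 1 nm of random error, thirty would give about 0.2 nm uncertainty in the mean, with three chips providing a view of variation between chips.

None of these effects is expected to approach the tolerance. The measurement can support the decision, so the scans should proceed as planned, with the order placed if the coated wells average 4–8 nm.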